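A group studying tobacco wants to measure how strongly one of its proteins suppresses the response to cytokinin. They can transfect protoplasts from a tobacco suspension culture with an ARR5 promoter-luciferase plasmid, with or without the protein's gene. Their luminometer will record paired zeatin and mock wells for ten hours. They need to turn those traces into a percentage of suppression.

Each reading combines light from basal luciferase with light from hormone-induced enzyme. Integrated after treatment, mock gives B and zeatin gives B + S, so subtraction yields S. Suppression is 1 − S(with protein)/S(without).

Subtraction leaves the noise behind, so S must be large relative to scatter. Overnight waiting raises B and masks induction, so start reading about six hours after transfection. Endogenous B-type regulators appear to limit S, so co-express ARR2 in both groups.

These choices come from one Arabidopsis culture. For tobacco, first compare starting times and ARR2 doses, maximising S relative to scatter.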